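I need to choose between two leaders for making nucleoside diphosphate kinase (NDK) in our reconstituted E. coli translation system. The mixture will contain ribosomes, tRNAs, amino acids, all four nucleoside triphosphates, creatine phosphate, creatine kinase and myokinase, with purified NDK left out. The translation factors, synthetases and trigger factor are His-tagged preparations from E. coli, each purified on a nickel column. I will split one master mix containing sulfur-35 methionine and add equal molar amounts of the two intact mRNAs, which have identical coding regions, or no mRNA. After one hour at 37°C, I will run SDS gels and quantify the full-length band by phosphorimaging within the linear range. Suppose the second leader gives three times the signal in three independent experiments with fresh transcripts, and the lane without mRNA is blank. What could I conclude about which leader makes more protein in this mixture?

Identical coding regions give products with the same number of methionines, and one master mix gives them the same specific radioactivity, so band intensity is a fair measure of full-length protein. The blank lane excludes labelling that is independent of added message. Three experiments with fresh, intact transcripts make a bad RNA preparation unlikely, and the imager is within its linear range.

The unusual feature is that the product can act on the system making it. NDK regenerates GTP from GDP, and translation consumes GTP, so with purified NDK omitted, an early lead in synthesis could improve the energy supply and grow larger. How much this happens is uncertain, because nickel-purified E. coli proteins may carry some NDK, and the other kinases may recycle a little GDP themselves. But both tubes begin with the same background activity, and any extra help goes to the tube that has already made more enzyme. That could enlarge the difference without reversing it.

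New NDK also spends ATP to make GTP, which might deprive the synthetases. Creatine phosphate and creatine kinase are there to replenish ATP, however, and if the more productive reaction exhausted its fuel sooner, the slower one would tend to catch up. That would narrow the gap at one hour, and the band would still report how much protein had accumulated.

These effects would matter if I wanted intrinsic initiation rates, or a ratio to apply to another protein. My question is which leader yields more NDK in this mixture, and whatever the enzyme does to its own synthesis is part of that yield. Adding purified NDK or repurifying the factors would cost effort and test a mixture I do not intend to use.

I would conclude, with good confidence, that the second leader makes about three times as much full-length NDK in one hour at 37°C under these conditions. I would report it as a difference in yield and go ahead with that leader, without further controls.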